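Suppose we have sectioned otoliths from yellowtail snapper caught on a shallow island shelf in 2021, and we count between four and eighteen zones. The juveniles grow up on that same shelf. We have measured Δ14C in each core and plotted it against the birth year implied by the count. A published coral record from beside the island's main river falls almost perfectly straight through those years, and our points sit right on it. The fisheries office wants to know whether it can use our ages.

We cannot say yet. That straight line shows the colony was consistent, but local fish may record another level. You might expect river water to pull the coral low, yet such a coral can read high.

So we measure the offset. Gather about 25 to 30 known-age samples across several sites and three decades, using whole age-0 otoliths and the outer 0.2 mm of archived adult otoliths with known capture dates. Date each to the midpoint of its formation, regress Δ14C on date, and calculate 95% prediction intervals. Compare slope and level with the coral over shared years.

For cores matching the coral, estimated age minus true age is about −(coral Δ14C − local Δ14C) / |slope|. If the coral is 5‰ high and the decline is 2.3‰ a year, our lovely match means the fish are about two years older than we counted.

Finally, sum the squared core residuals from the otolith line, and repeat with ages shifted one, two and three years each way. A minimum at zero supports our counts, although a near tie leaves a one-year bias unresolved.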